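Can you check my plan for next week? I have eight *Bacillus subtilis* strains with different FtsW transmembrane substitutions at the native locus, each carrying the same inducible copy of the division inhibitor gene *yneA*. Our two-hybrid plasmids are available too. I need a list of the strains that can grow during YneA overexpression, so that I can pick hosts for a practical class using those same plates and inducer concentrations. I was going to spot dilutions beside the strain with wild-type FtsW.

Spot dilutions are the obvious first choice, and they are right for this job. Grow the strains without inducer, match their densities, and spot tenfold serial dilutions on plates with and without inducer. Put the wild-type FtsW strain on every plate, along with a control lacking inducible *yneA*. Use the medium, temperature and incubation time that the class will use, and repeat from independent colonies. Compare each strain with its own uninduced spots so that a general growth defect is not mistaken for sensitivity.

Extra work would be needed if you were explaining resistance from two-hybrid colour. Some FtsW helix substitutions stop visible recruitment of overexpressed YneA while leaving the full-length signal looking normal, and detecting that calls for imaging and a retest with YneA's transmembrane segment. Your list makes no claim about binding or mechanism, and the spots measure exactly the growth you need.

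Leave the two-hybrid plasmids in the freezer, and choose the strains that reproducibly grow on inducer at dilutions where the wild-type FtsW strain fails.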